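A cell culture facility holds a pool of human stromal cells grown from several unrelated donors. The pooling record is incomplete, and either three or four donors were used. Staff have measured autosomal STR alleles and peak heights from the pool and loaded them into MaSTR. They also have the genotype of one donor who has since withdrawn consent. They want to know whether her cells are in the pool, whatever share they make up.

The calculation follows from how the peaks arise.

1. Each donor supplies whole genomes. Someone who provides a tenth of the cells provides roughly a tenth of the template at every locus. She therefore occupies one component, or position, throughout the profile.

2. Compare two propositions: the pool contains her and N − 1 unknown people, or it contains N unknown people. Write LR(i,l) for the likelihood ratio at locus l when she occupies position i.

3. Treating loci as independent under the model, the evidence for that position is the product Πₗ LR(i,l).

4. Her position is unknown. The N possibilities are mutually exclusive and receive equal prior weight, so their average is (1/N) × Σᵢ Πₗ LR(i,l). This is MaSTR's Overall LR. It has been labelled "sub-sub-source", yet it addresses whether she is present at all.

5. Consider what happens if positions are merged before loci are multiplied. Expanding a product of sums creates terms in which she is the largest donor at one locus and the smallest at the next, contradicting step 1. MaSTR's Simple LR, labelled "sub-source", does not track position, and such mismatched fits probably explain why it runs higher.

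6. Now suppose N is one too large. The loosely constrained extra component offers another chance to fit at every locus. Expect an absent donor's Simple LR to rise above 1, while her Overall LR generally stays below or near 1.

The facility should therefore confirm these definitions in its version and report the Overall LR at both three and four donors, noting any disagreement. Using only three risks missing a real minor donor. Repeated runs should agree to about tenfold.

Experience of the inflation is limited and does not cover relatives. To gauge it, analyse known pools at the correct count, one fewer and one more, recording both LRs for donors and many simulated non-donors. At most about 1/x of non-donors should reach x if an LR is calibrated.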